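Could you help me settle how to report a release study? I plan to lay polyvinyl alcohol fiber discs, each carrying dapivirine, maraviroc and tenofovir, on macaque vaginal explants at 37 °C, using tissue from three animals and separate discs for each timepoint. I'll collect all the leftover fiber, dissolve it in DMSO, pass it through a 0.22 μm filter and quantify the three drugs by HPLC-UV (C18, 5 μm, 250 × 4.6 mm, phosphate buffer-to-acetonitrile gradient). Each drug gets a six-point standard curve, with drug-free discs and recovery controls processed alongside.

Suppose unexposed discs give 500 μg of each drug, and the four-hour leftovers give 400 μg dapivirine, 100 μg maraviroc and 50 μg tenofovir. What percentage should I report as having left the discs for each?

I'll follow the drug from the disc to the detector, since anything lost along the way will be counted as having left. On the explant, it can stay in the polymer, enter the surface fluid or move into tissue. Both of the latter count as leaving, so I don't need to separate them for this number.

My main concern is collection, because polyvinyl alcohol softens and can dissolve on wet tissue, and gel left behind would look like release. Recovering 400 μg of dapivirine tells me that, with uniform loading, at least about 80% of the drug-bearing material came back. Even at that extreme, maraviroc release would only shift from 80% to 75%, and tenofovir from 90% to about 88%. Dapivirine is more sensitive, but explaining away its loss would mean missing a fifth of the disc, which seems unlikely when all the residue is being collected.

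Next I wonder whether anything fails to dissolve and stays on the filter. Tenofovir is the least suited to DMSO, but these are submilligram amounts, the unexposed discs yield ten times what the leftovers contain, and your recovery controls would reveal a meaningful loss there or on the column. Could drug instead turn into something else while still in the disc? I wouldn't expect appreciable breakdown of these three in four hours at 37 °C, and tenofovir is phosphorylated only inside cells, after it has already left.

So I would use the unexposed discs as the baseline and report that 20% of the dapivirine, 80% of the maraviroc and 90% of the tenofovir had left the discs at four hours, corresponding to 100, 400 and 450 μg. I would describe this as release calculated from residual disc content, since tissue uptake is a separate measurement.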